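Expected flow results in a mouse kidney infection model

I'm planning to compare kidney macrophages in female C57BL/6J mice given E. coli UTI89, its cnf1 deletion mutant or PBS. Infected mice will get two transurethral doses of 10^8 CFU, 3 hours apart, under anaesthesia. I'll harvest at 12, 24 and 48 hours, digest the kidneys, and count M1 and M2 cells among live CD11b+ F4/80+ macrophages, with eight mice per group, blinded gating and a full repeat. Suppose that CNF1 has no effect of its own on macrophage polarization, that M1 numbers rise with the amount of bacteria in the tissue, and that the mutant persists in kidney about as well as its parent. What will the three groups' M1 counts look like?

If M1 numbers follow bacterial load and CNF1 adds nothing of its own, I need to know whether anything separates the two strains' loads or hides the response.

Equal inocula don't guarantee equal kidney burdens, so I wonder whether the mutant could fall behind early. It would need a consistent deficit, probably several-fold as a rough guess, to show through the scatter of an ascending infection. But the mutant is taken to persist about as well as its parent, which leaves little room for that. Plating a weighed portion of kidney at each harvest would document it.

Next I think about the catheter, fluid and anaesthetic. Instillation can irritate the tract and force fluid up the ureters, and anaesthesia delays voiding. Those effects help bacteria reach the kidney, which matters because C57BL/6J mice reflux relatively poorly. Two large doses should seed it, although unevenly. Sterile irritation would have to rival a bacterial infection to erase the contrast, which is unlikely, and PBS mice given the same two instillations will share that background.

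Then there is the digest. Warm enzymes can trim surface markers, activate cells and release bacterial products, while recruited monocytes can enter the CD11b+ F4/80+ gate. These affect the absolute count and what I mean by M1, but should act similarly in two equally infected groups. A short digest is also unlikely to manufacture a response comparable to many hours of infection.

I therefore expect M1 counts to be raised to about the same level in the UTI89 and cnf1 mutant groups, with PBS mice staying low. The two infected curves should overlap at 12, 24 and 48 hours, rising or easing together as burden changes, with the gap from PBS possibly smallest early on. The information given doesn't fix the peak time, but it predicts no consistent difference between the strains.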